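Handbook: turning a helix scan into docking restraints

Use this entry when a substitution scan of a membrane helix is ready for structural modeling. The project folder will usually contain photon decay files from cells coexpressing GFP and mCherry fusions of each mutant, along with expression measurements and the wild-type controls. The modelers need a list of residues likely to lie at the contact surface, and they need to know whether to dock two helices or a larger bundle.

1. Find a same-session GFP-only measurement for every mutant. If one is missing, reimage that mutant with and without mCherry. A substitution far from a flexible tag can alter its lifetime as much as FRET does, even in a fully functional protein.

2. Compare these baselines under identical conditions, because there is no established way to predict which will move. Where a difference exceeds replicate scatter, verify the plasmid and take an emission spectrum. Altered emission means reviewing crosstalk, detection corrections and the Förster radius.

3. Score each mutant as 1 − τDA/τD, using its own amplitude-weighted lifetimes with mCherry (τDA) and without it (τD). Borrowing wild type's τD makes a mutant with a longer baseline look disruptive, which puts a false contact into the model. A shorter baseline can conceal a real contact.

4. Compare scores at low, similar densities alongside a non-interacting membrane pair, since crowding also quenches donors.

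5. Choose the helix count only after analyzing full decays across an acceptor titration. Cell averages cannot settle it, and exact counts remain model-dependent.

6. Test proposed contact mutants by co-immunoprecipitation, because reduced transfer does not prove that the helices have separated.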